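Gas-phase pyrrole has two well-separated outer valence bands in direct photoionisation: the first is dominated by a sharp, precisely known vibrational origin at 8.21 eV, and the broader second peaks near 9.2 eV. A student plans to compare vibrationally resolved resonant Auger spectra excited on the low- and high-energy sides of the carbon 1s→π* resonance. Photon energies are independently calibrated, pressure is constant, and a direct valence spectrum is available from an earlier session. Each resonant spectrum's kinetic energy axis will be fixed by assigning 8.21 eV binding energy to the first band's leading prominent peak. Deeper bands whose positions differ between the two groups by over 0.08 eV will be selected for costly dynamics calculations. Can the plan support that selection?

Let's see what could move a band by 0.08 eV. The photon energies are calibrated, and constant pressure makes changing gas-related potentials less of a worry. The second band is about 1 eV from the first, so confusing them seems unlikely too. That leaves the anchor: is the leading prominent peak always the 8.21 eV origin?

In direct ionisation it is, because the neutral ground state overlaps well with the ion's lowest vibrational level. But on resonance we go through a core-excited state with an electron in π*, and its lifetime of several femtoseconds lets the nuclei start moving. Tuning across the resonance changes which vibrational levels we prepare, and in pyrrole also the balance between two inequivalent carbon sites. The ion's levels stay put, but their intensities change. So the origin could dominate on one side and fade to a shoulder on the other.

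Would picking the wrong peak matter? Ring vibrations carry roughly 0.1 to 0.18 eV, so a slip of one quantum already exceeds the threshold. Every deeper band in that spectrum would inherit the offset, creating false shifts or cancelling real ones, and repeats would reproduce the mistake.

Could the earlier direct spectrum rescue us? It gives vibrational spacings, but a nearly regular progression can still line up when displaced by one member. It also can't tell us the analyser's offset in the new session, and neither can the photon calibration. The origin might stay prominent throughout, but this procedure would assume that without testing it.

So the plan can't support the selection as written. I'd have the student bracket each resonant spectrum with off-resonance valence spectra at the same analyser settings, fix the kinetic energy axis from their true 8.21 eV origin, and convert using the known photon energies. Only differences still exceeding 0.08 eV should go forward for dynamics calculations.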